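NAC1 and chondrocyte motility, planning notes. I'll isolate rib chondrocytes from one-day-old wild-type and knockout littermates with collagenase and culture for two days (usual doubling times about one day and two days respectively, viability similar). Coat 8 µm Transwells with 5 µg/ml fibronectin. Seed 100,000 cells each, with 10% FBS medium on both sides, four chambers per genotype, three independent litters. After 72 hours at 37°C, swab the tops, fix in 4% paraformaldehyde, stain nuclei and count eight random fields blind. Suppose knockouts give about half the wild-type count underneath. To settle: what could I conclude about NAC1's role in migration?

Consider what one of your chondrocytes does after seeding. It settles, attaches to fibronectin and, with serum on both sides, wanders without a gradient. If it passes through a pore, it finds free surface and 10% FBS, so it keeps dividing for the rest of the three days. You then count all its descendants as migrants.

At your doubling times, wild-type cells could expand eightfold in 72 hours and knockouts about 2.8-fold. Equal motility could therefore give a knockout count as low as roughly 35% of wild type. Crowding on top and late crossing would narrow the gap, but just 48 hours of growth gives fourfold against twofold, which is your entire result. Similar viability doesn't remove this effect.

The cell is also flattening and starting to dedifferentiate over five days in culture. That limits extrapolation to cartilage, but matters much less than division here.

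You could conclude only that fewer knockout cells accumulate underneath, which slower proliferation alone could explain. A role for NAC1 in migration would remain untested. Shorten the assay to roughly 6 to 8 hours, or block division with a mitomycin C dose checked in both genotypes, and measure attachment and cell number in parallel wells. Tracking single cells by time-lapse would measure motility directly.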